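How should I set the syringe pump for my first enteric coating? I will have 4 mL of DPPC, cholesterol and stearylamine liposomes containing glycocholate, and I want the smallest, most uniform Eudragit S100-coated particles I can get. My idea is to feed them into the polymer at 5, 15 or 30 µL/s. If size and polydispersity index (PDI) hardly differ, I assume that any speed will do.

Set it to 250 µL/s, so that your 4 mL goes in over 16 seconds. Your three proposed settings all fall in a range where size and PDI barely change. Their agreement would tell you nothing about rapid addition, which reduces both.

First take size, PDI and zeta potential readings on the bare liposomes, and adjust them to 5 mM lipid. Put 4 mL of 2.5 mg/mL S100 in 100 mM phosphate, pH 8, on ice and stir at 1000 rpm. Pump the liposomes into it, which keeps polymer in excess from the outset, and leave it stirring for half an hour.

A good product is roughly a third wider than before, with PDI just over 0.1. Rely on those two measures, since zeta potential shows coating without showing the benefit of speed.

If you still get clumps, maintain the stirring and dilute the liposomes, then try S100 at both lower and higher concentrations. Skimping on polymer causes aggregation, but adding more doesn't always pay. Drop the slow series and use the 16-second addition.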